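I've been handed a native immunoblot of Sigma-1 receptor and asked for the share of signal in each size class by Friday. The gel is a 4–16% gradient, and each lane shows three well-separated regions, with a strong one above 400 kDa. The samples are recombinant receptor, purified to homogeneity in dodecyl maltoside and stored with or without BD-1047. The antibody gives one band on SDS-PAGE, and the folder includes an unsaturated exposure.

Should the top region count? I would doubt it in a heavily loaded RIPA lysate. There the antibody meets everything extracted from the cell, and a strong high band can persist in knockout cells despite a clean denaturing blot. I would then need a knockout lane and would measure only the regions missing from it.

These lanes, however, contain purified receptor. There is no lysate to supply that background, and large assemblies can be real in a purified preparation in mild detergent. Dropping the top would discard receptor and make the sample look less assembled than it is.

So I'll do ordinary densitometry on the unsaturated image. I'll draw the same three boxes in every lane, subtract the local membrane signal, and divide each intensity by the sum of top, middle and bottom. Then I'll compare those shares with and without BD-1047.

I'll label the classes by apparent size, since bound detergent affects migration and the gel cannot give subunit counts. All three go into Friday's table as a description of this preparation.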